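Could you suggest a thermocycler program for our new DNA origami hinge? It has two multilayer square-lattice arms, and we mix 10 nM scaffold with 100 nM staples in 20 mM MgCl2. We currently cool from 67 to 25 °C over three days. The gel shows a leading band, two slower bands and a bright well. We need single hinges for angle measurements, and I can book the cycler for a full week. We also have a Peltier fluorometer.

Go shorter. Even complex origami can fold in 1–4 hours, and further warmth appears mainly to add aggregates.

Measure scattering from your mixture with both fluorometer wavelengths at 350 nm. Denature at 67 °C, then cool in 1 °C steps, recording 30 minutes each. Large rises mark the folding window, possibly above 60 °C.

Program 15 minutes at 67 °C, hold each window step until its plateau (10–30 minutes, or an hour if still climbing), then cool quickly to 4 °C. Scattering cannot distinguish monomers from aggregates, so check by gel and imaging.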